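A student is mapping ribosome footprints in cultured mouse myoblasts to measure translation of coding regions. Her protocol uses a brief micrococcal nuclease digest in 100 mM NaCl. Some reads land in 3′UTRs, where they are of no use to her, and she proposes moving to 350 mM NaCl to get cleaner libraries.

In these digests, 3′UTR footprints tolerate salt but are more easily digested than coding footprints.

**What will her change probably do?** It will raise their share, possibly by slowing the nuclease. Salt is a digestion condition and will not wash them away.

**What should she do instead?** She should stay at 100 mM and digest more heavily.

**How can she check?** Findings vary between laboratories, so she should titrate the enzyme on split lysate at both salt concentrations, comparing 3′UTR reads divided by all mRNA reads while monitoring ribosome integrity on gradients.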